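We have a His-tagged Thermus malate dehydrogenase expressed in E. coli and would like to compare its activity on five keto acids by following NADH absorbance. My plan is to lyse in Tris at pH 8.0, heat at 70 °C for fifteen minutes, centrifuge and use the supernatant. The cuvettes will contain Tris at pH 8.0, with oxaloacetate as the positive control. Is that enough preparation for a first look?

Yes, go ahead with the heat step. The worry with heat-enriched enzymes arises when a neutral preparation goes into an acidic assay, where it may precipitate and make good substrates look inactive. Your lysate and cuvettes are both at pH 8.0, so that shift never happens, and affinity purification is unnecessary. Heat, spin and run the usual small pilot, confirming that the enzyme stays in the supernatant under assay conditions and reduces oxaloacetate. Then compare your five compounds, using identically heated empty-vector extract to measure background NADH consumption.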